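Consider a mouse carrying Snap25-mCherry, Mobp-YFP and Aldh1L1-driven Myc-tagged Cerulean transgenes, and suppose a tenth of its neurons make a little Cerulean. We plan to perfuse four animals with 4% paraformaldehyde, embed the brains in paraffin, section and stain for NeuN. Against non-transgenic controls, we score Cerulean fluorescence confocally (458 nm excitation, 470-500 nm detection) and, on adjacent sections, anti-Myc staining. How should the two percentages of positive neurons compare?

We should expect the anti-Myc percentage to be much higher. It may approach the true 10%, whereas the percentage scored by Cerulean fluorescence will probably be close to zero.

The difference arises during embedding. Cerulean fluoresces only while its folded protein barrel holds the chromophore in the right environment. Paraformaldehyde alone leaves much of that fluorescence intact, but routine paraffin processing then takes the tissue through absolute alcohol, xylene and wax at about 60°C, which destroys most of it. Bright astrocytes might retain a trace, but neurons that began with only a little Cerulean will fall into the autofluorescence seen in our non-transgenic controls. Our excitation and detection wavelengths are appropriate, and raising the laser power would lift the background along with any remaining signal.

The Myc tag is a short linear epitope that needs no native fold. Fixation holds the protein in place, so after dewaxing and suitable antigen retrieval the antibody can still find it. We may miss the weakest cells, which would put our count somewhat below 10%.

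We should therefore not read Myc-positive, non-fluorescent neurons as antibody artefacts, or take the lack of fluorescence as evidence that the transgene is confined to astrocytes. To compare the two readouts fairly, we should cut vibratome or cryoprotected frozen sections from the fixed brains. If we must use paraffin, we should rely on Myc and NeuN co-staining.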